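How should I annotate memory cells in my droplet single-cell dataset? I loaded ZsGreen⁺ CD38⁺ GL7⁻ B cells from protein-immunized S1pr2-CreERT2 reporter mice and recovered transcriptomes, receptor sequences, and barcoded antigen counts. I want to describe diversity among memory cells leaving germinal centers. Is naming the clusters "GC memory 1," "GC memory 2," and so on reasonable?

Those names are premature. This driver also tags activated cells that bypass germinal centers, potentially half your memory cells, even with late tamoxifen. Filtering for switched receptors loses real GC progeny, and antigen filtering can concentrate the others.

Repeat with Vav-tTA and tetO-H2B-mCherry added, starting doxycycline three days before tamoxifen so that divisions dilute mCherry. Sort and barcode dim memory (predominantly GC-derived) and bright memory separately, using each mouse's GC and follicular cells as references. Experience varies between labs, so verify that your dim cells are more mutated.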